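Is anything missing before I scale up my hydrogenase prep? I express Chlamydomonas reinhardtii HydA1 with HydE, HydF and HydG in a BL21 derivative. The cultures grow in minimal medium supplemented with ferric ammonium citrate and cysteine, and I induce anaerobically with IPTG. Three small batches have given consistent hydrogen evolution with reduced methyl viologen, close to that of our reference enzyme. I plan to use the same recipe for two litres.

Keep oxygen out from induction through purification, and go ahead with your recipe. Oxygen destroys this enzyme's active site, and larger volumes take longer to become anaerobic. Hold the iron and cysteine concentrations constant, degas your buffers, and assay the new batch beside your reference.

The medium would deserve another look if you were making a [NiFe]-hydrogenase with its own HypA and HypB, because BL21 takes up nickel poorly. You would then titrate nickel from 1 to at least 100 µM. The Cupriavidus necator soluble enzyme needs only about 1 µM in M9 autoinduction and can lose activity with much more, while the IPTG-induced regulatory enzyme can benefit up to 100 µM. Results vary between labs for unknown reasons, so that dose has to be checked locally.

However, HydA1 is an [FeFe]-hydrogenase. Neither it nor HydE, HydF and HydG uses nickel, so there is no nickel requirement to optimize. Your small batches already show that maturation works, and matching their specific activity will confirm the scale-up.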